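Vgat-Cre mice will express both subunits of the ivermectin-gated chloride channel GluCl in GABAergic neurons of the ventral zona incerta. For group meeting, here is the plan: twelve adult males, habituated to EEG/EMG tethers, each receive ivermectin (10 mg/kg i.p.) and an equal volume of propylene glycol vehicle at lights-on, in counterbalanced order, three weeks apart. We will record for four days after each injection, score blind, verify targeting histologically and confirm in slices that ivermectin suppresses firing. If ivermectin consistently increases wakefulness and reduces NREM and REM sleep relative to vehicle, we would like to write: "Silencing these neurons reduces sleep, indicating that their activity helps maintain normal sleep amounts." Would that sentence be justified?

The sentence attributes a drug effect to the silencing of particular neurons, so it depends on what else differs between the two sessions. Injection stress, propylene glycol and time of day are matched, while habituation and blind scoring address tether disturbance and observer bias. Ivermectin acts for days, but three weeks allows substantial washout, and counterbalancing would help expose any carryover. Histology and slice recordings should establish that the channel is in the right place and can suppress firing.

That leaves ivermectin itself, which reaches the whole animal in one session and is absent in the other. It is not selective for the introduced channel, since it also acts on mammalian GABA-A, glycine and other receptors. P-glycoprotein limits its entry into the brain, but the experiment depends on some getting in, and 10 mg/kg is a substantial dose. Peripheral discomfort could also disturb sleep. One might expect action at inhibitory receptors to cause sedation, but the outcome depends on which circuits are inhibited, so increased wakefulness does not exclude a direct drug effect.

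Because every mouse expresses GluCl, silencing and ivermectin exposure always occur together. A drug effect on sleep could appear consistently in all twelve animals, with perfect targeting and convincing slice results. None of the planned checks would distinguish it from the intended mechanism.

The sentence would therefore not be justified by this design, which could show only that ivermectin reduces sleep in GluCl-expressing mice. I recommend adding Vgat-Cre littermates given a control vector lacking functional GluCl, with the same surgery and the same ivermectin and vehicle crossover. If a direct comparison shows that ivermectin reduces sleep more in the GluCl mice than in these controls, the proposed wording would be supported.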